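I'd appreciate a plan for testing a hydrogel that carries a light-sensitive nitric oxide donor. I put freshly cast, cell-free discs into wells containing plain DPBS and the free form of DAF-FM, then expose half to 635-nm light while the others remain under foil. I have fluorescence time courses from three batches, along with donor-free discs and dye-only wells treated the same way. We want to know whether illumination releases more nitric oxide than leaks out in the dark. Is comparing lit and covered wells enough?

The usual approach is to compare lit and covered wells in plain saline, and its flaw appears when those wells hold living cells. Saline takes away their respiratory fuel. A red-light signal that rises with pyruvate can then disappear, or even reverse if succinate is supplied instead. The evidence for this is narrow, but it justifies starting cell assays with 8 mM pyruvate and comparing fuels side by side.

Your discs contain no cells. Their nitric oxide comes from the donor's chemistry, with no respiration to support, so plain DPBS is suitable and your comparison is the right one. You have no reason to add pyruvate or run a fuel pilot.

1. Inspect the dye-only wells first. They show whether illumination brightens or bleaches the probe by itself.
2. At each time, subtract the lit donor-free reading from the lit donor reading. Do the same for the covered pair. This removes background from the gel and dye.
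3. Calculate corrected lit minus corrected dark fluorescence. You can also give 100 × (lit − dark)/dark, but lead with the absolute difference, because very little dark leakage makes that percentage huge and unstable.
4. Fit slopes over the early, linear part of each trace. DAF-FM accumulates product, so slopes reflect relative release rates. A late plateau could mean that either donor or dye has run out.
5. Average discs within each batch, then report the mean paired difference and its confidence interval across the three batches.
6. Run one confirming plate with a nitric oxide scavenger. Include donor discs without dye, lit and covered, in case the spent donor fluoresces.

Keep temperature, pH and disc size matched. If lit discs gain signal faster, the blanks cannot account for it, and the scavenger suppresses it, you can report light-triggered release.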